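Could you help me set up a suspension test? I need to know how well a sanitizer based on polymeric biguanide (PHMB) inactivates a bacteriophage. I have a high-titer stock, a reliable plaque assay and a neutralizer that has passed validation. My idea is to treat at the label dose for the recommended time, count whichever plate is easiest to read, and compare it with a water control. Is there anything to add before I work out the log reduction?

Yes, add a time course and read every dilution. PHMB may stick phages together without destroying them, and ten stuck together give one plaque. Your neutralizer control cannot reveal that, since it involves no exposure to active product.

Take samples at 2, 10, 20 and 30 minutes in three trials, plating beyond the first expected blank. Watch for counts that don't drop tenfold per tenfold dilution and titers that climb by more than your control varies. If either recurs, write "not quantifiable, aggregation suspected." Even smooth results establish only plaque loss. The effect is sparsely documented, so look for intact clusters by electron microscopy.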